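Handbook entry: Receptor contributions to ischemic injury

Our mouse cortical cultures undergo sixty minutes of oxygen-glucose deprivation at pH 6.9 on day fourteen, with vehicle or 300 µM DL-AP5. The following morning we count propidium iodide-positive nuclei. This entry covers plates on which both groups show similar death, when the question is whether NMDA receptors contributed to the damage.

A hasty report would exclude NMDA receptors, overlooking that L-AP5 in the racemate potentiates acid-sensing ion channel 1a (ASIC1a). This might cancel protection, although that remains unproven.

1. Repeat with 50 µM D-AP5, which lacks this direct action. Run L-AP5 separately to check its effect.
2. Test vehicle and D-AP5, each with and without 100 ng/mL psalmotoxin-1 or ASIC1a knockout. This control is essential, because even blockers that leave ASIC1a alone can raise extracellular glutamate, which potentiates the channel and can worsen death.
3. Measure medium glutamate after deprivation, since combined receptor blockade can raise it severalfold.
4. Match pH within 0.02 units after adding drugs, because a 0.1-unit error can imitate the potentiation.
5. Avoid substituting CGS19755, which also blocks glutamate's action on ASIC1a.
6. Verify inhibition by confirming that currents evoked by steps from pH 7.4 to 7.0 disappear.
7. Judge the four groups together. Protection by D-AP5 only during ASIC inhibition suggests a masked NMDA receptor contribution. Until then, record only that DL-AP5 did not protect.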